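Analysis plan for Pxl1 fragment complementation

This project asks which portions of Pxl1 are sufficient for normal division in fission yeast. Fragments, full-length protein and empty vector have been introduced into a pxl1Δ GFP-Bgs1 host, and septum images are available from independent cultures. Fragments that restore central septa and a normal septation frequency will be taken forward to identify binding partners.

Fragments will be selected only after retesting in a host with untagged Bgs1. GFP-Bgs1 partially rescues sliding and septation in pxl1Δ, so the existing empty-vector baseline probably understates what Pxl1 does. An inactive fragment could consequently look nearly normal.

Each construct will be scored in both hosts by Calcofluor White staining, with other markers held constant. From cell length L and the shorter septum-to-tip distance d, we will obtain percent offset, 100 × (L/2 − d)/L. Outcomes will be its distribution, the proportion beyond 10%, and separate frequencies of singly septated and multiseptated cells. We expect roughly half of untagged empty-vector cells to be septated and will investigate a much milder baseline.

Complementation will be judged against the untagged empty-vector and full-length controls. Tag bias will be the empty-vector-minus-full-length difference in the tagged host minus that difference in the untagged host, with a confidence interval across cultures. Negative values will indicate suppression. Because prior evidence involves a single fusion, we will assume no particular magnitude. Fragments tested only with GFP-Bgs1 will remain unclassified.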